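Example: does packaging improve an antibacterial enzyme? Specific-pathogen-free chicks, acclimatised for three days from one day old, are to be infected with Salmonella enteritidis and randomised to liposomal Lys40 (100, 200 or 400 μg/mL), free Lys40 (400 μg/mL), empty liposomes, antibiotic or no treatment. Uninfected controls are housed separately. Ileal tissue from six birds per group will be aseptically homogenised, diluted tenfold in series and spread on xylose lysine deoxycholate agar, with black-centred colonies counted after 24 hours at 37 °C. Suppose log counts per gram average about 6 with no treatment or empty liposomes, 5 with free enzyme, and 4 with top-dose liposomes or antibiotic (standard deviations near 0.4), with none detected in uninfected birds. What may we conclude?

The obvious reading is that packaging improves Lys40. Free enzyme lowers the ileal load about tenfold, while the same concentration in liposomes lowers it about a hundredfold, and empty liposomes have no apparent effect. With six birds per group and standard deviations near 0.4, the standard error of a difference is roughly 0.23 log. The one-log advantage is therefore about four standard errors, with a rough 95% interval of threefold to thirtyfold.

Could some black-centred colonies be other gut bacteria? Certain Proteus and Citrobacter strains produce hydrogen sulphide and can resemble Salmonella on this agar. To distort these results, however, they would need to reach around ten thousand per gram or more. The uninfected chicks yielded no such colonies by the same method, so their normal flora contributes nothing close to that. Separate housing could allow some difference in flora, but these are specific-pathogen-free birds, and the infected groups were randomised. Any background shared by those groups would also raise the lowest counts proportionally most, narrowing the gap between treatments. The counts can reasonably be read as Salmonella.

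The straightforward conclusion holds. At 400 μg/mL, liposomal Lys40 leaves about ten times fewer Salmonella in the ileum than free Lys40, a benefit that the carrier alone does not explain. It reduces the load by about 99% relative to no treatment, similar to the antibiotic at this sampling time, although neither clears the infection.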